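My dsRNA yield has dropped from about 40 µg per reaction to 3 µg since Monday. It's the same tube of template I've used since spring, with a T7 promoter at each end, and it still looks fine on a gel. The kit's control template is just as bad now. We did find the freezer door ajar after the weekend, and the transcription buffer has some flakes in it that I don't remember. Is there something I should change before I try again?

Start with the buffer. The failed control points to the reagents, and those flakes are probably spermidine and magnesium salts that came out during the thaw and refreeze. Warm the tube at 37 °C for five to ten minutes and vortex until it's completely clear. Don't spin the flakes out, since you need what's in them. If they won't dissolve, replace it.

The next suspect is the polymerase, which may have lost activity over a warm weekend. Oxidised DTT or degraded NTPs are less likely, though adding 5 mM fresh DTT is cheap insurance.

To sort it out in an afternoon, run the control template in three small reactions: one with your redissolved buffer and old enzyme, one with the same buffer and enzyme from another freezer, and one with all fresh reagents. Compare equal volumes on a gel after two hours. If the first works, carry on. If fresh enzyme is needed, replace yours, and if only the third works, replace the kit. With nothing to borrow, try the first and order a new kit if it stays low.

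Assemble the reactions at room temperature, adding the buffer after the water and NTPs, because cold, concentrated spermidine can precipitate DNA. There's no need to remake your template.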